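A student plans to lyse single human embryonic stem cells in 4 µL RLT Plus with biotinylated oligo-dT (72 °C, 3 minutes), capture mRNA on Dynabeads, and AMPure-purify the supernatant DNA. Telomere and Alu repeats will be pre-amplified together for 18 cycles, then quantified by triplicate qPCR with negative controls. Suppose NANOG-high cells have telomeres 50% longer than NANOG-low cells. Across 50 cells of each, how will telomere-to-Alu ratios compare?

The telomere signal reflects the amount of telomeric sequence recovered, while Alu reflects the amount of genome recovered from the same cell. The comparison works if errors either affect both targets equally or bias their ratio equally in both groups.

One possible difference is cell cycle stage, since NANOG-high and NANOG-low cells may contain different amounts of DNA. Replication doubles both telomeres and Alu elements, however, so this largely cancels. Alu-rich regions tend to replicate early, which can shift the ratio during S phase, but erasing a 50% difference would require the groups to occupy very different, narrow parts of the cycle. That is unlikely.

Recovery might also be unequal between targets. Oligo-dT could capture some DNA through the A-rich tails of Alu elements, and AMPure purification loses some material. Bulk losses cancel within each cell, while selective Alu loss would multiply the ratios in both groups by a similar factor, because their Alu content and handling are the same. Such losses should mainly change the absolute ratio and add scatter.

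Pre-amplification deserves a numerical check. Eighteen cycles give at most about 260,000-fold amplification, so roughly 100,000 to a million amplifiable Alu copies would yield at most a few hundred billion products. This approaches the range where efficiency falls, but is probably below primer exhaustion in a typical reaction. The scarcer telomere product has more headroom. Mild Alu saturation would weaken the correction for input, whereas erasing the difference would require the telomere signal to level off too. A dilution series spanning single-cell DNA amounts would confirm proportionality.

NANOG-high cells should therefore show a mean telomere-to-Alu ratio roughly 1.5 times that of NANOG-low cells, possibly slightly compressed. Individual values will overlap, but 50 cells per group should reveal the shift.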